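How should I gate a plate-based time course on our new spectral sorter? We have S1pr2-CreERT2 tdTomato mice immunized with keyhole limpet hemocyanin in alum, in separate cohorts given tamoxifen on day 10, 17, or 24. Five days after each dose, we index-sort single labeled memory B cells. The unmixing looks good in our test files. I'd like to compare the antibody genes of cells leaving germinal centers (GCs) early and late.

Most people would deposit every Tomato⁺ CD38⁺ GL7⁻ cell and trust the later cohorts to be cleanest. However, activated B cells that bypass GCs get labeled throughout the response, so roughly half the wells in any cohort could hold GC-independent memory. Index data won't repair that. Filtering for switched cells drops half or more of the true GC emigrants, and filtering on bait can raise the contaminating share.

The fix is to make the mice report cell division.

1. Combine S1pr2-CreERT2 with Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Retire tdTomato because its emission overlaps mCherry. Under doxycycline, red fluorescence halves at each mitosis.
2. Start doxycycline three days before each cohort's tamoxifen, which for you means day 7, 14, or 21. Give 2 mg intraperitoneally, followed by 1 g/L in 5% sucrose drinking water for six days.
3. Gavage and harvest on your existing dates, so every cohort gets an equal chase.
4. Label B220, CD38, GL7, CD95, IgD, and IgM. Assign near-infrared dyes to dead cells and to CD4, CD8, NK1.1, and F4/80.
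5. Select viable, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺.
6. Draw the mCherry cutoff animal by animal, between bright follicular cells and dim CD38⁻ GL7⁺ CD95⁺ GC cells. Dim represents at least four divisions.
7. Plate dim cells as GC-derived and bright cells as GC-independent. Record isotype, but don't gate on it or on antigen binding.

Not every lab sees the same thing, so validate each cohort. Almost all GC cells ought to be dim, and hardly any bright memory should be switched. Dim memory should show more mutations in your sequences and stronger CD80 and PD-L2 staining. Vigorous extrafollicular proliferation also dims cells, so those plates are only predominantly GC-derived.

If you must keep your present strain, plate Tomato⁺ IgM⁻ IgD⁻ memory and present a time course of switched memory.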